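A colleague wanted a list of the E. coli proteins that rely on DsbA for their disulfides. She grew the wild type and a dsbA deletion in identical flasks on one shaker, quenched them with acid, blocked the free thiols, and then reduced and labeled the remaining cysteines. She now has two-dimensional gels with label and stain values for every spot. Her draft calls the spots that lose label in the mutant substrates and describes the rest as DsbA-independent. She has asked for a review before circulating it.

The candidates are worth keeping, but the claim of independence needs another experiment. In a shaken flask, some DsbA substrates gain their disulfides without the enzyme, probably from air. If that takes minutes and the cells double in an hour, around nine tenths of a stable protein will still be oxidized in the mutant. Identical flasks simply supply this background reaction to both strains.

Repeat the comparison with oxygen limited.

1. Grow both strains in MOPS-glucose at 37 °C in 15 mL screw-cap tubes, filled completely and sealed. Run a shaken pair alongside them. This is the change that matters most.
2. Start thinly, so that most protein is made after oxygen falls. An OD600 of 0.01–0.02 without shaking is a sensible, though untested, choice. Read growth from spare tubes.
3. Harvest at OD600 0.4, or sooner if growth levels off. On opening each tube, immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Leave it on ice for at least 20 minutes.
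4. Block, reduce, label and separate as before. Normalize label and stain to EF-Tu, GapA, AhpC and GroEL. Substrates carry much of the total label, so scaling to that total would shrink real differences.
5. Calculate label per protein for each spot, and divide wild type by mutant within each oxygen condition. Keep reproducible ratios of at least 1.5, and check for envelope localization and conserved cysteine pairs. Inspect vanished spots too, since substrates lacking disulfides may be degraded.
6. Confirm that OmpA stays oxidized in the wild type and loses much more label in the sealed mutant than in the shaken one. Otherwise, suspect trapped air, oxidants in the medium or handling.

Evidence for the oxygen effect is limited, so that control matters. Sealing also alters metabolism, and any new candidates should be described as dependent under oxygen limitation.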